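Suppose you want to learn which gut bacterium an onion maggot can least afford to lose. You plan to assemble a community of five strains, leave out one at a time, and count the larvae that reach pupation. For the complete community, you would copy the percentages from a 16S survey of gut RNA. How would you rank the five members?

Every omission is judged against your complete community, and yours would be harmful. RNA-based proportions leave fewer onion maggots alive than having no bacteria does, so you would be ranking changes to a damaging mixture. Those same strains give normal survival in DNA-based proportions.

So survey the DNA and mix to those percentages. Because DNA and RNA comparisons come out differently in different labs, measure survival and weight beside germ-free and naturally colonized larvae. If your complete community falls behind the natural one, rework it. If it keeps up, begin leaving strains out.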